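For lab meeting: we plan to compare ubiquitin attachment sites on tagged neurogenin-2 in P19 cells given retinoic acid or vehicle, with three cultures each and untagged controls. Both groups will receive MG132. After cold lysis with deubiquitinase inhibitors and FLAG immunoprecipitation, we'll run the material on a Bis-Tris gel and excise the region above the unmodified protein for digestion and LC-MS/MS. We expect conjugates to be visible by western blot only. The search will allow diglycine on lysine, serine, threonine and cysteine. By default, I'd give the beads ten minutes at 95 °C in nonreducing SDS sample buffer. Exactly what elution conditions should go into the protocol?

I need to preserve three kinds of linkage. Lysine isopeptides tolerate boiling, but serine and threonine esters are sensitive to alkali, and cysteine thioesters are also cleaved by thiols. Omitting reductant is therefore right. Heat could cost me some thioester, especially in the alkaline LDS buffer usually paired with Bis-Tris gels, although that alone would only call for cooler, neutral buffer.

What else comes off the beads? SDS releases antibody, even some from covalently coupled resin, because not every chain is attached. In a reducing gel it runs mainly at 25 and 50 kDa. Here it will run as intact IgG near 150 kDa and as partial assemblies, within the region I intend to excise. My conjugates are detectable only by western, so antibody peptides could easily overwhelm the scarce diglycine peptides. Untagged controls would identify that background without recovering missed sites, and cutting around it would discard part of the ladder.

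Competitive elution leaves most antibody on the beads and spares the linkages. Recovery may be less complete, but a second round helps, and the free peptide runs well below my slice. MG132 is common to both groups and doesn't affect this choice.

Boiling the beads carries too much risk of an uninformative site map, so I would elute covalently coupled anti-FLAG resin twice, for 30 minutes each at 4 °C with mixing, in two bead volumes of 200 µg/mL 3×FLAG peptide in 50 mM HEPES pH 7.0, 150 mM NaCl and 0.05% NP-40, with the deubiquitinase inhibitors. I would pool the bead-free eluates, add nonreducing pH 6.8 sample buffer to 2% SDS, leave ten minutes at room temperature and load promptly. The digest should also omit DTT and stay near neutral pH, or I could lose the cysteine sites there.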